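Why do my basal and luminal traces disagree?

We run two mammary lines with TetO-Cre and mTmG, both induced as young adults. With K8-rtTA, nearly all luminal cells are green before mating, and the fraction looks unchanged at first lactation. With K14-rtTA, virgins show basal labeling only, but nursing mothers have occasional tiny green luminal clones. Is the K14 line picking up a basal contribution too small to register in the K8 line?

The likelier explanation is that luminal cells made those clones in both lines. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during gestation with no inducer present. That produces tiny clones despite perfect specificity in virgins, and it fits your stable K8 fraction.

The deciding animals are K14-rtTA/TetO-Cre/mTmG mothers that were never induced, taken on the same day of their first lactation. Never-induced K8 mice cannot stand in for them, because each driver needs its own control. Nor can you borrow a background figure, since the evidence is only qualitative and the mechanism is unknown.

Obtain one value per mother for luminal clones per unit of epithelium, noting clone sizes and the labeled luminal fraction too. Take the control average away from the induced average. If the difference is indistinguishable from zero, you have no disagreement to explain. Clones lacking green basal neighbors would further favor a luminal source.

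If a difference remains, consider stray luminal labeling at induction, and reexamine the K8 glands for dilution in ducts and alveoli separately.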